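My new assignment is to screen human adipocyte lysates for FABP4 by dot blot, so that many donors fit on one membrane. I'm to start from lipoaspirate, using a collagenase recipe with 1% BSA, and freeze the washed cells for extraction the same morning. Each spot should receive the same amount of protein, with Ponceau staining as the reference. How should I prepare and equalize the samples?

A dot blot value comes from dividing antibody signal by the stain from everything in the spot. The protein assay that sets the spotting volume is just as indiscriminate. Any BSA that follows my cells into the extract will be counted both times, and FABP4 per total protein will read low.

I can't rely on rinsing, because albumin can still be present in collagenase-isolated human adipocytes after three additional PBS washes. Equally red spots could hide unequal amounts of cell material. Nor will I have separation by size. With some antibodies, carryover gives a spurious western band near 60 kDa, and any such signal here would merge into the dot.

These cells have no job except to be extracted, so I'll keep albumin out from the very first buffer.

1. I'll replace the recipe with BSA-free Krebs-Ringer-phosphate, pH 7.4, containing 5 mM glucose, 50 µg/mL gentamicin and 0.05% collagenase I.
2. I'll incubate the fat at 37°C for 45–60 minutes and strain it through 250 µm mesh.
3. I'll rinse three times with BSA-free DPBS, keeping glucose and gentamicin at those concentrations, and freeze the cells.
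4. For extraction, I'll mix cells 2:1 with 1% SDS containing protease and phosphatase inhibitors, heat to 95°C for 5 minutes, and rock at room temperature for 15 minutes.
5. After a 10-minute spin at 14,000 rcf, I'll assay the aqueous fraction by BCA and bring all samples to one concentration in matching buffer.
6. I'll spot a dilution series to find a load that binds well and responds linearly, then apply that amount throughout and divide FABP4 by Ponceau.

The sparse evidence available suggests that yield won't suffer. I'll count and inspect the cells from my first lipoaspirate, and commit the screen to the BSA-free recipe if enough come through intact.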